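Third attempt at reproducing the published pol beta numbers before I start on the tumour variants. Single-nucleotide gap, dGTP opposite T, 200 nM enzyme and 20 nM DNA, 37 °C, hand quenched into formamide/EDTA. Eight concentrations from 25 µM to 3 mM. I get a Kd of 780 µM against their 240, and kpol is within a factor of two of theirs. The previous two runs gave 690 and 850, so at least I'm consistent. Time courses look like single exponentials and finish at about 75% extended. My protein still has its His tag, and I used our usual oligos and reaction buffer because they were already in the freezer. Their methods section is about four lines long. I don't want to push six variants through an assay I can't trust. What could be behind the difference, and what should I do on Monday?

My best bet is the oligos, followed by the buffer. Sequence context alone can shift a mismatch Kd threefold, and your reproducibility suggests a sound assay. Check that the downstream oligo has a 5′ phosphate, which pol beta needs to engage the gap properly. Salt, pH and free magnesium also matter, particularly as 3 mM dGTP chelates nearly its own concentration of magnesium. A weak dGTP stock comes next, and the tag last. A 75% endpoint is ordinary.

On Monday, check the dGTP by absorbance, email the authors for their protocol, and order their oligos once you have the sequences. Then run 250 µM and 2 mM dGTP under your usual conditions, with doubled enzyme, and with extra magnesium matching the dGTP. Include their buffer if it is stated. The ratio of high to low rates should fall from about 3 to 1.75 if you have recovered their Kd. If more enzyme speeds things up, raise it until the rate plateaus. Test their DNA when it arrives, and try untagged protein only if the gap persists.

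You needn't match 240 µM to proceed. If the stock and enzyme checks pass and correct incorporation looks normal, start the variants alongside identically tagged wild type and report fold changes.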